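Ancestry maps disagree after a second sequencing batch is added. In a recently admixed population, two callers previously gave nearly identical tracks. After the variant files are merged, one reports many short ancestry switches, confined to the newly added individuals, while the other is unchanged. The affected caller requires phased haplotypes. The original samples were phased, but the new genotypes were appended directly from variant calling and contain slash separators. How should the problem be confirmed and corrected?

The likely cause is that the caller is reading unphased genotypes as haplotypes. A slash marks unknown phase, so treating 0/1 as ordered puts the reference allele on the same haplotype at every heterozygous site, creating false ancestry switches.

To confirm it, count slash and pipe separators at heterozygous sites in each batch. Then take one chromosome from a few original individuals, remove the phase with bcftools +setGT so that heterozygotes become 0/1, and rerun the caller. If the short switches appear, you have reproduced the fault.

Correct it by phasing both batches together with Beagle or SHAPEIT5, using the same genome build, filtered biallelic SNPs, a genetic map and a reference panel if available. Simply replacing slashes with pipes leaves the phase arbitrary. Rerun ancestry inference for everyone, since the original haplotypes may also change, and check that tract lengths are comparable between batches and that the callers agree on diploid ancestry dosage.

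If excess switches remain, compare depth and missingness between batches, and check whether the merge filled absent sites with reference genotypes. Joint genotyping from the gVCFs, followed by phasing, fixes that merging error. If there are too few samples to phase reliably, use the unaffected caller or another method that accepts unphased data, such as ELAI.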